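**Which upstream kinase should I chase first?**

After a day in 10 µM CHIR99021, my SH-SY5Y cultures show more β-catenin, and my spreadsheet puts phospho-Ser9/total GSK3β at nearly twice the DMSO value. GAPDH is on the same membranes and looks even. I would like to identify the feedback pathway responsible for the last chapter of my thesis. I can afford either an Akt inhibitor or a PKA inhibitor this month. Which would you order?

**Best answer:** Choosing either now could send you after extra phosphoprotein that does not exist. This exposure can deplete total GSK3β in SH-SY5Y as well as inhibit it, which alone raises your ratio. Reopen the images and calculate phospho-Ser9/GAPDH and total GSK3β/GAPDH, expressing each relative to DMSO. If phospho is flat and total is down, the ratio does not establish increased upstream kinase activity. If phospho itself rises reproducibly, an inhibitor experiment has a firmer basis. Report both components either way. Unequal totals do not invalidate your treatment, which the β-catenin increase supports.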